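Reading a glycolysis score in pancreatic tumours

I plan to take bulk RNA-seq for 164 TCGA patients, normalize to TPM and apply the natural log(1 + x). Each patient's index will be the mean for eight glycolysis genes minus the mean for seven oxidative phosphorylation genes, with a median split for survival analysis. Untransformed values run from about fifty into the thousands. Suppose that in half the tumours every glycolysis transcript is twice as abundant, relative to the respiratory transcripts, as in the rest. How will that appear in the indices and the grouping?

Your twofold difference first passes through TPM normalization, where a rise in some transcripts can depress all the others. That rescales all fifteen genes in a patient by the same factor, however, and the factor cancels when you subtract one mean log from the other. Having eight genes on one side and seven on the other does no harm, because you use means.

Next, adding one before taking the log could compress the difference. At your lowest abundance, going from 50 to 100 gives ln(101/51), or 0.683, against 0.693 for an exact doubling. You lose at most about 1.5%, and less for the abundant genes. Because every glycolysis gene shifts, averaging preserves the whole change.

Finally, the median split keeps only rank, so other variation between patients could carry some across the boundary. As a rough guide, with normal scatter, a within-group standard deviation of 0.2 would misplace about 4% of patients, and 0.35 about 16%. That would blur membership without changing the underlying gap.

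The tumours with doubled relative glycolysis expression will have indices about 0.69 higher, which is ln 2, whatever the baseline value. The median will fall between the two group centres and give 82 patients per arm, with the doubled tumours in the high arm, exactly so if the remaining scatter is small compared with 0.69. Your index captures this difference as intended, and exponentiating the gap returns the twofold ratio.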